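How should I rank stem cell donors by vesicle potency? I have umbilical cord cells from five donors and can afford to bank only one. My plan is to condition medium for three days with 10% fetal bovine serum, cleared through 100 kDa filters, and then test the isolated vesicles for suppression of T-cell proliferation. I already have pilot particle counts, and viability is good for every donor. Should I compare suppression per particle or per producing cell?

Use suppression per background-corrected particle for potency and yield per cell for productivity, but change your serum preparation first. Those filters remove most of the protein and a large share of growth factor activity. Even at 10% serum, cord cells can grow more slowly and become less immunomodulatory within two days, with viability unchanged. You could end up banking whichever donor best tolerates deprivation.

Polyethylene glycol precipitation gives comparable depletion and preserves about four times the protein. Add 10 mL of sterile 50% w/v PEG 6000 per 40 mL of serum and refrigerate at 4°C overnight. Pellet the precipitate at 1,500 × g for 30 minutes, then sterile-filter the liquid and use it at 5%.

This has not been widely validated, so compare each donor's three-day growth with growth in 4% untreated serum, the undiluted equivalent. Then collect vesicles, subtract counts from identically handled cell-free medium, and compare dose-response curves. Give the T cells that blank and a PEG-only control too, since residual PEG has untested effects on vesicle cargo and uptake.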